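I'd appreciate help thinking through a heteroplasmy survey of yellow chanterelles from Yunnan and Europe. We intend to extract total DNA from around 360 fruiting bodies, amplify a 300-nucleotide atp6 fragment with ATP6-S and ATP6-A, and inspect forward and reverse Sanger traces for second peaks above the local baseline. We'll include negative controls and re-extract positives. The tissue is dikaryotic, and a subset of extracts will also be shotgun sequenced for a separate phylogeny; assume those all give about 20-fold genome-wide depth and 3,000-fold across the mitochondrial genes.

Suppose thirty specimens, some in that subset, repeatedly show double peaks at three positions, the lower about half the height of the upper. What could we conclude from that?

A Sanger trace of a PCR product reflects the mixture of templates that the primers amplified, with peak heights roughly following their abundance. A lower peak half the height of the upper therefore means that about a third of the molecules carry the second sequence. Seeing it in both directions and in fresh extracts, with clean negatives, makes sequencing noise or stray DNA unlikely.

Total DNA could also contain a nuclear insertion of atp6, but your depths show how little that would contribute. At 3,000-fold against 20-fold, there are about 150 mitochondrial copies per haploid nuclear genome. An insertion carried by both nuclei would supply under 1% of the templates, which would be lost in the baseline. To give your peaks, it would need dozens of copies or a very large amplification advantage over the mitochondrial gene that the primers target. Neither is a reasonable expectation here.

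You could conclude that these thirty specimens are heteroplasmic, in the sense of carrying at least two mitochondrial atp6 sequence types, differing at three positions and present at very roughly 2:1. That is about 8% of the collection with heteroplasmy detectable by Sanger sequencing of this fragment. For the positives in your shotgun subset, the existing reads will refine the ratio and show which nearby variants occur together. You should find roughly 1,000 of the 3,000 reads carrying the minor base at each site.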